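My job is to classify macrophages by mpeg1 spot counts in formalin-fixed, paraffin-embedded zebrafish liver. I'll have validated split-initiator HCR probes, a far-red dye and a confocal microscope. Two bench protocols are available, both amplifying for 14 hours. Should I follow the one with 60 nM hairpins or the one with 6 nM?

I needn't fret over probe specificity, since the set is validated. The real difference is how much spare amplifier sits on the specimen all night. Given time, a surplus can light up without any target, probably by lodging in the sample or assembling by itself. Spare hairpins could thus put spots over hepatocytes, and I would overcount macrophages. For fish liver, that is only my suspicion.

So concentration is a setting to tune along with time, and cutting the hours would dim real spots in autofluorescent tissue. I'll start with 6 nM overnight, which one laboratory reports is cleaner and sufficient for classifying cells in human paraffin sections. To see whether that transfers, I'll stain serial sections at 6, 20 and 60 nM, each with a no-probe control, and keep the lowest concentration that still reveals known macrophages.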